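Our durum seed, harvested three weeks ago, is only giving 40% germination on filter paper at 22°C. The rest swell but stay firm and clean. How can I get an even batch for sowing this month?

This looks like ordinary post-harvest dormancy, since dead seed usually goes soft and mouldy. Imbibe the seed on moist paper at 4°C in the dark for four to five days, then move it to 15 to 18°C. Dormancy is expressed more strongly in the warm, so 22°C is working against you. Most should show a root within three days.

Try it now on two lots of 50 seeds, and run another two with 0.5 g/L gibberellic acid (GA3) in place of water, so your fallback is ready. GA3 can make seedlings leggy, so use it only if chilling gives less than about 90%. For small, stubborn batches, extend the chill to a week or nick the coat beside the embryo.

If you need dry seed for drilling, hold it at 30 to 35°C in paper bags with good airflow for one to two weeks, then retest. Keep the remainder at room temperature, because cold storage preserves dormancy. Should nothing work, a tetrazolium test will show whether the seed is alive.

For the most even stand in pots, chill about 30% more than you need and plant only seeds with the root just showing. Treat the whole batch alike, including any lines you are comparing.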